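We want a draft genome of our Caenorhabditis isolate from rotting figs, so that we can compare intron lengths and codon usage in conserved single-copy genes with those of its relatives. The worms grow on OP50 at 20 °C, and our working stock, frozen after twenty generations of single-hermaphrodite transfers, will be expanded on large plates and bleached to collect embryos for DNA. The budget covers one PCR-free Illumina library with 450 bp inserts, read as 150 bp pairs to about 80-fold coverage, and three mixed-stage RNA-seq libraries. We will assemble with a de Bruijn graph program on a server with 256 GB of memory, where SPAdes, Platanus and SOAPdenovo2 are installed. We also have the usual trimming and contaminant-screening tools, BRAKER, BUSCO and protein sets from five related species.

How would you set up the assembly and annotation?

The usual threat to a short-read Caenorhabditis assembly is heterozygosity, which splits alleles into separate contigs and makes single-copy genes look duplicated. Outcrossing species can retain it despite inbreeding, but your line was propagated through single hermaphrodites, so it evidently selfs, and twenty generations should have left very little. Platanus's handling of heterozygous genomes therefore offers no clear advantage. Bacterial DNA is also unlikely to consume much coverage, since bleaching removes most of it and the remainder can be screened out.

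For the comparison itself, whole genes must lie on single contigs with correctly placed splice sites. Repeats longer than your inserts will break the assembly, so there is some risk of losing genes with long, repetitive introns. I expect that bias to be modest in a compact nematode genome, though it matters more for the longest introns than for the median. Codon usage should be barely affected with PCR-free reads at this depth, and mixed-stage RNA should support most junctions in conserved genes. Your memory ought to be sufficient for a genome of around 100 Mb.

Go ahead with the standard pipeline. Trim adapters and poor-quality ends, then run SPAdes in isolate mode with k-mers of 21, 33, 55 and 77. Remove contaminant contigs using taxonomy, GC content and coverage together, and assess completeness with the nematode BUSCO set. Soft-mask repeats, align all three RNA-seq libraries with a splice-aware aligner, and give BRAKER those alignments along with the five protein sets. Keep the longest coding isoform per gene, run BUSCO on all six proteomes, and take the complete single-copy genes they share. Codon usage then comes from their coding sequences, and intron lengths from the gap-free introns between coding exons, extracted the same way from each relative's genome annotation.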